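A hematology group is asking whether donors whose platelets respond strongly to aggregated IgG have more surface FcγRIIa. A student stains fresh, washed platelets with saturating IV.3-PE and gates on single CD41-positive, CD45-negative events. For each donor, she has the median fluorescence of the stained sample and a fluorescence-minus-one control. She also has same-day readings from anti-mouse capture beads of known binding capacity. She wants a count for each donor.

**1. How do these readings arise, and what could make them misleading?**

Each bound antibody contributes PE fluorescence, so at saturation the signal tracks the number of available binding sites. Beads with known capacities put that signal on a numerical scale. The reading includes everything the antibody binds, however, and saturating IV.3 can bind FcγRIIb as well as FcγRIIa. On cells rich in IIb, such as basophils, this can substantially inflate the count. Every FcγRIIa tube of such cells needs prior incubation with unlabeled, aglycosylated 2B6 at 10 µg/mL for about 15 minutes.

**2. Does this student need that extra incubation?**

She does not. Her events are platelets, which lack FcγRIIb, and her gate excludes leukocytes. There is nothing for 2B6 to mask, so her ordinary staining is appropriate. Findings on IV.3 cross-reactivity differ among laboratories. If she ever extends the work to leukocytes, she should test it by seeing whether 2B6 removes B-cell staining while sparing monocytes.

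**3. How should she obtain and report the counts?**

She should handle all donors' washed platelets identically in azide-containing buffer. A validated Fc block, such as Human TruStain FcX, is acceptable once a comparison with and without it shows that detection is preserved. She stains with IV.3-PE and gating antibodies for about 20 minutes, washes, and acquires. Beads receive the same IV.3 concentration in every experiment. Both platelets and beads need titrating, because saturation of one does not establish saturation of the other.

From the beads, she fits log₁₀(capacity) = a + b × log₁₀(fluorescence). She converts each platelet reading using sites = 10^(a + b × log₁₀(fluorescence)), then subtracts the converted control from the converted sample. She reports antibody-binding sites per platelet, noting that one antibody can occupy two receptors, and compares those values with the donors' responses.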